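A quick look at the blot would say that plasmin doesn't cut annexin A2, since blocking this protease leaves the cell-surface protein clipped. But in endothelial cultures with serum, a second protease makes a fragment of almost the same size. Preserving the protein takes inhibitors of both.

What I take from this reading is that two processes with indistinguishable products can each conceal the loss of the other. Now for my own job.

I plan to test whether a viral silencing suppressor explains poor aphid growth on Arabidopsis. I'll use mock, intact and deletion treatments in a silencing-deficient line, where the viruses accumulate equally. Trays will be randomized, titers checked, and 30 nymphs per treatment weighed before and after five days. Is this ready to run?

I too have one readout that two processes could produce, so a swap would be invisible. A small aphid is my clipped band, and deterrence and toxicity are my proteases. Equal weights would tempt me to call the suppressor inactive. In fact, intact virus can appear toxic in this kind of host, while the deletion virus reproduces the deterrence of normal infection. That evidence is narrow, so I must check my own strain.

The plan isn't ready, because the mutation that equalizes titers may also change why growth falls. With no identified toxin to block, I can't copy the double-inhibitor remedy and must distinguish the routes by their symptoms.

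I'll add wild-type hosts for every treatment, record electrical penetration graphs for 12 hours from about 15 adults each, and transfer weighed nymphs, mocks included, to healthy wild-type plants. Reduced phloem feeding with recovery will indicate deterrence, and normal or increased feeding without recovery, toxicity. Intact virus in the wild type will define the mechanism to be matched.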